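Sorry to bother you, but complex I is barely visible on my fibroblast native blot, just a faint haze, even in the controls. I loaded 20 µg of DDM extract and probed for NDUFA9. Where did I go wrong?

My best bet is too little complex I on the blot, especially if that was 20 µg of whole-cell extract, as fibroblasts have few mitochondria. Load 30 to 50 µg of a mitochondria-enriched fraction. Treat about two million cells with 2 mg/ml digitonin in 400 µl PBS for 10 minutes on ice, dilute, pellet at 10,000 g and wash. Extract with 1% DDM in aminocaproic acid buffer for 15 minutes on ice, clear at 20,000 g for 20 minutes, add G-250 to 0.25% and run on a 3 to 12% gel.

Next likeliest is poor transfer or detection, since complex I is about 1 MDa and Coomassie competes for the membrane. Switch to light blue cathode buffer a third of the way through, soak the gel in transfer buffer with 0.1% SDS for 15 minutes, and wet transfer to PVDF overnight at 30 V in the cold. Destain with methanol before blocking.

To tell these apart, reprobe your existing blot for SDHA and UQCRC2. If those are weak too, suspect loading, and if smeared, suspect solubilisation or salt. If they are sharp, test a fresh lane for activity with 0.1 mg/ml NADH and 2.5 mg/ml nitroblue tetrazolium. A purple band near 1 MDa points to transfer or the antibody, in which case try NDUFS3 or a second SDS dimension.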